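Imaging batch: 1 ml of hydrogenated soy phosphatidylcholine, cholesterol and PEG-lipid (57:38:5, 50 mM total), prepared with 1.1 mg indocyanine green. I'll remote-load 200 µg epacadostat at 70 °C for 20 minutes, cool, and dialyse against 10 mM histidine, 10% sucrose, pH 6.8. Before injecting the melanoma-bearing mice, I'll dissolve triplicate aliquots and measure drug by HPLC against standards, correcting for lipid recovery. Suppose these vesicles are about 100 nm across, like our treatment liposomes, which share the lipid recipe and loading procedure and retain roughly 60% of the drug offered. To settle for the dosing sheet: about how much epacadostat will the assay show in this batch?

I'll start with the amounts. The batch holds 50 µmol of lipid, about 1.4 µmol of indocyanine green and about 0.46 µmol of epacadostat. The dye outnumbers the drug threefold, so I should ask whether it could crowd the drug out or make the membrane leaky.

Crowding would require the two to compete for a limited space. Vesicles of 100 nm enclose roughly 2 to 3 µl per µmol of lipid, giving 100 to 150 µl here. Retaining 60% of the drug means about 0.27 µmol, or roughly 2 to 3 mM inside. A typical loading gradient uses a few hundred millimolar salt, so its capacity is far from exhausted, and the dye's internal share would amount to around 10 mM at most. Much of that amphiphilic dye will associate with the membrane anyway. Even if all the drug joined it there, together they would make up under 4 mol% of the bilayer.

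Leakage is the more reasonable worry, since the dye would only need to dissipate the gradient during heating or let drug escape during dialysis. However, there is only about one dye molecule per 35 lipids, in a saturated bilayer containing 38% cholesterol. I would expect modest changes in packing and surface charge at that level, well short of solubilisation. The dye's sulfonates also keep it from readily shuttling protons across. Once cooled, the membrane should be tight again, and ordinary heating and dialysis losses are already included in the 60% figure.

I therefore expect the assay to show about 120 µg of epacadostat in the batch after correction for lipid recovery, or about 2.4 µg per µmol of lipid, much like the treatment liposomes. I would enter that provisionally and set injection volumes from the measured HPLC concentration, since dialysis can change the volume.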